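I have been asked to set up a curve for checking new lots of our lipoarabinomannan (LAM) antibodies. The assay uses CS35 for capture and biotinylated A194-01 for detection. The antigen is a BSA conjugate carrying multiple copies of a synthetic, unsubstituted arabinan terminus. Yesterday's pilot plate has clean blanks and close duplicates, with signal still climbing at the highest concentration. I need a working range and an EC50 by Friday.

I should use the conjugate as supplied and extend the titration upward. A curve that is still climbing over clean blanks most likely just needs more antigen.

I would think differently about LAM purified from culture. Many of its arabinan termini carry succinate or other esters, which probably obstruct these antibodies, and mild base can lower the concentration needed to saturate this sandwich by up to about tenfold. My termini, however, are synthetic and unsubstituted. There are no esters on them to remove, so NaOH would expose nothing and might damage the carrier protein.

I will coat CS35 at 10 µg/mL, block with 1% BSA, and run twofold dilutions starting well above yesterday's top concentration. After 90 minutes at room temperature, I will wash and detect with A194-01 at 250 ng/mL, followed by streptavidin-HRP. Once I have both a baseline and a plateau, I can fit a four-parameter logistic curve and compare lots on the same plate. I will label the EC50 as specific to this conjugate, since it says little about accessible sites on native LAM.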